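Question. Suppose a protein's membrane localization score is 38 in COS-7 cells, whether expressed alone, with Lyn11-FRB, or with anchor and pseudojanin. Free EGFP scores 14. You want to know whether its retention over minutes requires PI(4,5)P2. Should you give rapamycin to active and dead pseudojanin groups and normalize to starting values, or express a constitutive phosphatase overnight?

Model answer. Rapamycin also inhibits mTOR, but both groups receive it, so that is controlled.

Both also share machinery, which could conceal an effect by causing part of it beforehand. A control protein that itself kills fragile cells disguises a test protein's toxicity in this way. Lyn11-FRB can lower starting localization, and neither dead enzyme nor normalization would expose the loss.

Here, however, the score is 38 with or without it, far above the floor of 14. The full range remains available. Choose rapamycin, since overnight depletion cannot isolate retention over minutes. Normalize as usual and compare active with dead enzyme, expecting complete release to leave 14/38, or about 37%, of the starting score.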